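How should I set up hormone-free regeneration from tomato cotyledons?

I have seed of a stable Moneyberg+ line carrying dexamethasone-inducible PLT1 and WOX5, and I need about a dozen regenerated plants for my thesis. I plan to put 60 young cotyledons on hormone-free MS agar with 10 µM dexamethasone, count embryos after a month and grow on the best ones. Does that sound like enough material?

Best answer: Change the delivery before worrying about numbers. On that agar, your cotyledons will become covered in globular structures that stall. Dexamethasone applied locally in alginate beads gives fewer embryos, but they can become plants.

Drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Soak the beads for over an hour in liquid MS with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, then in the same solution with 10 µM dexamethasone. Two hours is a guess for loading. Lay the cotyledons on agar free of hormones and inducer, and try one bead on each upper surface.

Why the structures stall is unsettled. They might compete with one another, overall PLT1 and WOX5 levels might be too high, or lengthy induction might prevent maturation, in which case a bead could help by running out. You needn't resolve this, since beads work whichever is true.

Use beads, count only cotyledonary embryos from week four, and budget around eleven weeks from induction to shoots.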